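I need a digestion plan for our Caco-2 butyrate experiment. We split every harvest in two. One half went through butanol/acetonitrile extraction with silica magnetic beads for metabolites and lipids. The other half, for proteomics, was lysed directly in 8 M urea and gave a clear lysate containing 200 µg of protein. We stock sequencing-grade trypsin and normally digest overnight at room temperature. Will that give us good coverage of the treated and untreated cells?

Use your normal overnight digest. Your proteomics aliquots went straight into urea, and standard trypsin works well on such material once it is diluted.

I would advise heat-stable rapid trypsin at 60 °C if you were digesting the protein aggregated on the extraction beads. With that material, a cool overnight incubation can miss many proteins despite excellent cleavage figures. Your beads, however, touched only the half used for small molecules.

1. Treat each lysate with 5 mM TCEP and 20 mM chloroacetamide to reduce and cap the cysteines.
2. Dilute eightfold with 50 mM ammonium bicarbonate, so that urea falls to 1 M.
3. Mix in 4 µg of trypsin per 200 µg of protein.
4. Keep the tubes at room temperature for roughly 14 hours.
5. Quench with trifluoroacetic acid to below pH 3, and clean up on C18.

Load the same amount of peptide for every run, interleaving treated and untreated samples. Missed cleavages remain a useful routine check here, alongside protein counts and agreement between replicates.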